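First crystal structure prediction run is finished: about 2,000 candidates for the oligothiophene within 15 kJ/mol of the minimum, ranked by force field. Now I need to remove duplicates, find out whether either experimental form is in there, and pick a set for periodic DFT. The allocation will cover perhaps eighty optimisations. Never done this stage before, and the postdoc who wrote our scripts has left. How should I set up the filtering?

I'd use PackingSimilarity in the CSD Python API, and look for the experimental forms before discarding anything.

1. Check that the search covered their space groups, Z′ values and conformers. Split any thiophene flip disorder into ordered models.

2. Compare both forms with all 2,000 candidates using 15 molecules and 20%/20° tolerances, ignoring hydrogens. A 15/15 match below about 0.8 Å RMSD is promising. Confirm with 30 or more molecules, enough to span neighbouring layers, since herringbone layers can stack differently.

3. Minimise both experimental structures with your force field and compare again. A missing low-energy form suggests incomplete sampling, while high energy or large distortion implicates the force field.

4. Shortlist duplicates within about 1 kJ/mol and 2% in density, with similar simulated powder patterns. Merge only full matches on the larger cluster below about 0.3 Å, keeping the lowest energy.

5. Allocate roughly 55 optimisations to the lowest unique structures, 15 to different packings or conformers higher up, and two to the experimental forms, leaving eight for restarts. Diversity matters because force fields often misjudge inter-ring torsions and sulfur contacts.

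Use one method throughout, such as PBE-D3(BJ) with the cell relaxed, and time three jobs first. If too many candidates survive, rerank with dispersion-corrected DFTB, checking it against your known forms.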